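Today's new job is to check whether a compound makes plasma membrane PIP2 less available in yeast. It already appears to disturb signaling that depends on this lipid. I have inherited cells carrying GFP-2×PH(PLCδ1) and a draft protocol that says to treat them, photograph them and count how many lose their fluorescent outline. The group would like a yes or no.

Unchanged outlines wouldn't justify a no, because at normal PIP2 levels the reporter probably outcompetes the compound. I'll first shrink the pool with myristoylated p110α, tuning induction until labeling is intermediate. Then I'll measure how far treatment lowers the percentage of outlined cells. A bigger fall than in kinase-dead controls supports reduced availability. I'll also ask whether soluble p110α, harmless by itself, makes growth more sensitive to the compound on matched medium. With only one compound as precedent, I need that independent check.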